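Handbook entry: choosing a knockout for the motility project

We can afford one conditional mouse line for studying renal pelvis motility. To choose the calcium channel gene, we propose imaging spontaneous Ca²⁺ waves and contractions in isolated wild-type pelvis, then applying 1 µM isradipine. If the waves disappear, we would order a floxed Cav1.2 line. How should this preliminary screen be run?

1. Include nicardipine, because the verdict depends on the drug. At 1 µM it largely preserves wave frequency and propagation, whereas isradipine eliminates detectable waves, perhaps partly by blocking T-type channels.
2. Run both, the T-type blocker TTA-A2 and vehicle in separate pelvises against their own baselines, so that effects stay distinguishable.
3. Image at 1 µM, and test contractions in tenfold steps from 1 nM to 10 µM to compare potency.
4. Where the dihydropyridines disagree, record each drug's effect without naming a channel. Keep Cav1.2, Cav1.3 and T-type channels as candidates, and do not order the line on isradipine's effect alone.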